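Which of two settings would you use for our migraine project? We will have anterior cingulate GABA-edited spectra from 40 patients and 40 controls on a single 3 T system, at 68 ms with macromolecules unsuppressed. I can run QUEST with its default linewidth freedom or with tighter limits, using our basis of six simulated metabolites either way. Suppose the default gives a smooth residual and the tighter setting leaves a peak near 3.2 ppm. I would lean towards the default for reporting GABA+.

I would lean towards the tighter limits, but both options need a fuller basis first. A leftover peak that vanishes when linewidths are released suggests that GABA has expanded over its neighbour. Default QUEST can do this, and its values can then reflect grey matter fraction, our proxy for accuracy, more weakly than those of rougher-looking fits. The absent macromolecule term probably contributes.

Put a Gaussian for that signal at 3.0 ppm, set its full width at half maximum to 14 Hz, and scale it to two protons. Add its amount to GABA's for your outcome. That change is known to improve QUEST's tracking, whereas tighter limits alone are only something to try.

Now run both settings on about 20 spectra drawn from patients and controls. Lay the components, baseline and residual over their average, between 2.8 and 3.4 ppm, and compare the estimates. If they differ only by a common factor, your group comparison holds. If the order changes or one group moves more, refit all 80 and present both results.

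For the main analysis, take the setting whose peak stops short of 3.2 ppm without the baseline rising into it, even if a residual peak remains.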